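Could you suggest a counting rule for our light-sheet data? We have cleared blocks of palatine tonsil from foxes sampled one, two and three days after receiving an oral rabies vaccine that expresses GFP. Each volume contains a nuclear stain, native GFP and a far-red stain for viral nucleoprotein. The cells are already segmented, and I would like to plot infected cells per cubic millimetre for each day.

Classify cells by cytoplasmic nucleoprotein (N) throughout each volume, setting the cutoff from unvaccinated and secondary-only controls. Divide all N-positive cells by the volume surveyed, and only then record which are green.

The markers coincide on day 1, but from day 2 N accumulates and some strongly stained cells show no GFP. Requiring green would therefore drop cells selectively from your later samples and could mimic clearance. The size of that loss is not established, so report the fraction of N-positive cells lacking GFP for each animal and day.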